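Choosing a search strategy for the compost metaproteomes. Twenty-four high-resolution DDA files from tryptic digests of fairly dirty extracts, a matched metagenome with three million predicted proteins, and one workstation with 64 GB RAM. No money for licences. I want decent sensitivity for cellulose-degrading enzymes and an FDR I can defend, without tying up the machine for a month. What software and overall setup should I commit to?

I'd commit to Sage, which is free, open source and very fast, with a two-stage search and an entrapment check on the FDR. Memory will be your main constraint, so use a recent release with database prefiltering and trial two files first.

- Remove duplicates and very short ORFs, then cluster at 95% identity with MMseqs2. Annotate with dbCAN beforehand and retain all distinct carbohydrate-active enzyme sequences. Add contaminants, and check fungal coverage, since prokaryotic gene callers miss intron-containing cellulases.
- Start with fully tryptic peptides of 7 to 35 residues, one missed cleavage, 10 ppm precursor and 20 ppm fragment tolerances, and your fixed cysteine modification.
- Let the prefilter work through the database in chunks, then search all 24 files against the pooled candidates. Allow methionine oxidation if memory permits. Targets and decoys must get equal treatment during reduction, because selecting target hits and then making fresh decoys understates the FDR.
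- Use retention time prediction and rescoring, and filter at 1% peptide and protein FDR across the whole experiment. Include shuffled entrapment proteins, labelled as targets, from the very start, and estimate the error from their hits, correcting for their share of the database.
- Quantify by MS1 intensity and report protein groups and enzyme families, with two peptides for any individual enzyme you highlight. Always search the whole community, since a cellulase-only database invites false matches.

Expect days rather than weeks on an SSD, though the trial will give you a better estimate. If memory runs out, shrink the chunks and process fewer files at once.

FragPipe with a split database and MSBooster is a good alternative if you qualify for the free academic licence and prefer a graphical interface, although heavy splitting slows it down.

Check the trial chromatograms too. If humic material is suppressing the peptide signal, further cleanup will gain you more than changing search engines.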